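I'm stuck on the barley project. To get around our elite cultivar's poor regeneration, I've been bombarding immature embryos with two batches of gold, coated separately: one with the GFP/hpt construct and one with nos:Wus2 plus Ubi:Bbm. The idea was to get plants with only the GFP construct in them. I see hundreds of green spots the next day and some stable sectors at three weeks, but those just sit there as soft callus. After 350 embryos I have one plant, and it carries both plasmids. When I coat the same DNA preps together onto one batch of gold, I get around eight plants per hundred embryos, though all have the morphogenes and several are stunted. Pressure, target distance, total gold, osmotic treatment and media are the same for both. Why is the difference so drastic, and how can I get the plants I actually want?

Most likely, your separate coatings rarely deliver both plasmids to the same cell. Few cells are hit and survive, so the GFP cells mostly get no morphogenes and stay as soft callus. Wus2 can stimulate neighbouring cells, but nos probably gives too little for that, and Bbm acts mainly in the cell expressing it. Co-coating solves delivery but favours co-integration, and continued morphogene expression explains the stunting.

I'd return to co-coating and make the morphogenes removable. Use a construct with Wus2, Bbm and heat-inducible Cre between loxP sites, keeping GFP/hpt outside. Once embryogenic tissue is established, induce before regeneration, starting around 37 to 42°C for two hours on three successive days. Test heat tolerance on spare callus first. Expect a residual lox site and possibly backbone, which purified cassettes help avoid.

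While you source that, co-coat your existing plasmids at 1:1, 5:1 and 20:1 GFP to morphogene, with total DNA constant and about 100 embryos each. Yield will probably fall, but some plants may have needed only transient expression. Screen by PCR for both Wus2 and Bbm.

To test the explanation overnight, coat a red reporter and GFP separately and together, then count double-labelled cells. If you need strictly GFP-only plants, the fallback is separate delivery with a much stronger promoter, such as maize PLTP, on Wus2 itself. That approach suits mixed Agrobacterium infections in sorghum but is uncertain in bombarded barley, so compare it with your nos plasmid on one embryo batch before scaling up. Don't rely on segregation, because co-bombarded plasmids usually integrate together.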